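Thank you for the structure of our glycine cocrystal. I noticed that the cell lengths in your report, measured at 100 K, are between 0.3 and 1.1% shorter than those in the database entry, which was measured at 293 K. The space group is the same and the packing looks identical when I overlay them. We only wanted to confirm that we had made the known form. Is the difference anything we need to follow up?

No, there is nothing to follow up. A contraction of 0.3 to 1.1% is normal for a molecular crystal cooled from 293 to 100 K, and it usually differs between axes because strongly hydrogen-bonded directions tend to shrink less. With the same space group and matching packing, you have made the known form.

When you write it up, cite the database refcode and original paper, and give both measurement temperatures. If you later check the bulk material by room-temperature powder diffraction, compare it with the pattern simulated from the 293 K entry, since the 100 K structure will put the peaks at slightly higher angles.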